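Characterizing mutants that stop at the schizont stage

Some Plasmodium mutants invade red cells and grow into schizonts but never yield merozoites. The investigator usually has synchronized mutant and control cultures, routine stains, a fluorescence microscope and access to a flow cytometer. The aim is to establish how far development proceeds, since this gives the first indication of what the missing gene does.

The usual first step is to stain the DNA with a fluorescent dye and count each spot as a nucleus. In unsegmented schizonts, this can conceal a failed final division. Chromosomes segregate inside an intact nuclear envelope, and the last nuclear division accompanies segmentation, so an arrested nucleus may contain several distinct spots. Better DNA imaging cannot reveal whether they share an envelope. Nuclear bodies and DNA foci must be scored separately.

1. Prepare Giemsa thin smears every two hours until after controls mature, so that delay is not mistaken for arrest. Count nuclear bodies, and keep a separate record of merozoite formation.
2. At the same late time as a smear, incubate an aliquot with Hoechst 33342 for ten minutes at 37°C. Record the spots as "Hoechst foci".
3. Assess replication by flow cytometry, comparing Hoechst histograms and mean intensity among schizonts.
4. Begin with 100 schizonts per stain and condition in each of three independent experiments.
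5. Give both counts the same bins, with a top bin that mature controls generally reach only through the final division. For P. berghei, which typically makes 12–13 merozoites, use 2–5, 6–10 and more than 10.
6. Verify that the stains roughly agree in segmented controls. Disagreement there indicates a scoring problem.
7. Compare mutant with control within each stain, and combine the findings.

| DNA content | Hoechst foci | Giemsa nuclei | Suggested defect |
|---|---|---|---|
| Low | Few | Few | Replication unfinished |
| Normal | Few | Few | Segregation |
| Normal | Many | Few | Final nuclear division |
| Normal | Normal | Normal | Segmentation only |

Fluorescence alone confuses the last two rows. When only the final division fails, expect up to about two foci per Giemsa nucleus.

The evidence for this interpretation is narrow, and Giemsa can merge crowded but separate nuclei. Report both counts as consistent with a given arrest, and image the envelope before stating that division failed or finished.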